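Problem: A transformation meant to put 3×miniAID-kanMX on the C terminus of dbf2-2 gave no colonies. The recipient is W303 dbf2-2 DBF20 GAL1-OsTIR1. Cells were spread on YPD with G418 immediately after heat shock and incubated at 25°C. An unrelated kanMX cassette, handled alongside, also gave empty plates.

Action: Repeat the direct tagging with a recovery period. One or three miniAID repeats are lethal without induction when dbf2-2 is the only source of this kinase activity, as in dbf20Δ cells, which need CDC14-TAB6-1 introduced first. Your recipient retains DBF20, which supports growth even without Dbf2, so no bypass is called for. The failed unrelated cassette points to handling. Allow three to four hours in YPD at 25°C for resistance to develop before plating on G418. Then check the junctions by PCR and sequence the dbf2-2 mutations.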